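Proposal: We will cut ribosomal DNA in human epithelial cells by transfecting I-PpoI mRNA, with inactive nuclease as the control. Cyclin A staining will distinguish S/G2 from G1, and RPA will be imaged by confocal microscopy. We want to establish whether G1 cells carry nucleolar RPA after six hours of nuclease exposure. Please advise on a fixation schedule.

Review: The obvious design is a single late sample, which gives slow responders time to resemble fast ones. In yeast, a long meiotic arrest similarly lets some weak mutants complete chromosome pairing, probably as DNA breaks accumulate. Here, S/G2 cells gain RPA within 2 hours and G1 cells from about 4, so a late sample understates their difference.

That may well happen in your dishes, but it misleads only a claim about promptness or stage dependence. You ask what G1 cells contain at six hours, and RPA that arrived late counts fully. Fix once at 6 hours, set the threshold from the inactive control, and report the positive fraction of Cyclin A-negative cells.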